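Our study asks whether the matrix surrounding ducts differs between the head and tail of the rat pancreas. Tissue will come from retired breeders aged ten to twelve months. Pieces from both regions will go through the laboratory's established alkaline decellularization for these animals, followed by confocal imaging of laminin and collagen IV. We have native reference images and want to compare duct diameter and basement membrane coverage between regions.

Measurements of shape require a scaffold that stands after its cells have gone. Embryonic and newborn tissue can fail in this respect, even in dilute alkali, and is therefore briefly crosslinked with EDC while intact. These rats are fully grown and have mature matrix. We will use the established preparation without adding a crosslinker, which could needlessly attach cell-surface proteins to the scaffold.

1. We will cut similarly sized pieces from the head and tail of each gland, and fix an adjacent piece from each region as its native reference.
2. Both regions from each rat will be decellularized in the same batch, with the usual times, agitation and washes, so that processing differences cannot masquerade as regional ones.
3. We will stain for nuclei, cytoplasm and E-cadherin to verify cell removal. Pieces with residual cells or dissection tears will be excluded under criteria set in advance, and all exclusions will be recorded.
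4. We will image laminin and collagen IV in sections and whole mounts, using fixed microscope settings and evenly spaced fields from a random starting point. Comparison with the native pieces will provide the ordinary check on preparation quality.
5. An observer working from coded files will measure each duct perpendicular to its long axis. Coverage will be the stained length of the duct outline divided by its total length, using one threshold per marker.
6. We will average each outcome by region within each rat, then subtract the tail value from the head value. The animal is the unit of analysis because ducts from one gland are not independent.
7. We will report the mean paired differences with 95% confidence intervals, and plot the individual differences by batch to reveal outliers or processing drift.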